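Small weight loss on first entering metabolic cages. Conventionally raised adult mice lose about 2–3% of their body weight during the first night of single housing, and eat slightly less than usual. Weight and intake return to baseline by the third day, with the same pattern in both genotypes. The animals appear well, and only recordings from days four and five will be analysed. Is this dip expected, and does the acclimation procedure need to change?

Yes, the dip is expected, and the acclimation procedure does not need to change. A loss of 2–3% on the first night is a normal response to single housing, an unfamiliar feeder and water bottle, and the loss of huddling. In a 25 g mouse it amounts to only 0.5 to 0.75 g, much of it gut contents and water.

Weight and intake recover before the analysis window, and both genotypes follow the same course, so days four and five are reasonable to use. Keep that window fixed for every run, covering two complete light and dark cycles, and keep the temperature and cage setup consistent.

Continue the usual daily checks at the same time in the light phase, noting when cages are opened so that disturbed readings can be identified. An individual that keeps losing weight after the second night, or is barely eating or drinking, should have its sipper and feeder checked promptly and be managed under the protocol's welfare limits.

In the methods, state that mice had three days of acclimation and that weight and intake had returned to baseline before the analysed recordings began.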